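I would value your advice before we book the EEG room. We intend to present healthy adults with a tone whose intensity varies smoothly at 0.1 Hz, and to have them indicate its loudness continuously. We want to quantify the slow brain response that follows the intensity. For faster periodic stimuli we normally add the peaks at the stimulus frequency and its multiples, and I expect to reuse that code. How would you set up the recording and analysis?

The most useful changes are to score 0.1 Hz by itself and to remove transients first. The rating task adds weak phase locking at 0.2 and 0.3 Hz with little effect on the fundamental, so your existing code could exaggerate the slow response. Scoring only the fundamental is a practical default, although it hasn't been proven superior to summing.

Begin by scheduling two conditions with identical sound, one rated and one unrated. Give each 15 trials lasting 30 seconds. Set the high-pass filter to 0.02 Hz and reference to the average of all electrodes.

While people rate, expect a frontal transient of roughly half a second to two seconds whenever the loudness climbs. A train of these could contaminate the fundamental. Process every trial, s0, from both conditions as follows:

- Compute s1 as the 0.5-second moving mean of s0.
- Compute s2 by putting s1 through a 2-second median filter and then a Gaussian whose full width at half maximum is 1 second.
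- Carry s0 − s1 + s2 forward.

For power, Fourier transform each whole trial and let L be log power averaged over trials. At Cz and adjacent sites, evaluate L(f0) − [L(f0 − Δ) + L(f0 + Δ)]/2, where f0 is 0.1 Hz and Δ is 1/30 Hz. Test this against zero over participants. For phase consistency, evaluate |mean(exp(iφ))| over each person's trial phases φ, and compare the group mean with a null distribution from 1,000 phase randomizations.

Then set the two conditions side by side at each frequency, with the transient filter on and off. Harmonics confined to rated runs get reported separately. If they show up unrated too, those runs are the first place to try estimating them. If they vanish with filtering, give the transients their own measurement. If the fundamental differs between conditions, use the unrated value.

Once filtered, a tone like this gives no consistent fundamental in either condition, even though the rating-related harmonics remain. If your 0.1 Hz score is at chance, conclude that there is no reliable slow response and describe the harmonics under their own heading.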